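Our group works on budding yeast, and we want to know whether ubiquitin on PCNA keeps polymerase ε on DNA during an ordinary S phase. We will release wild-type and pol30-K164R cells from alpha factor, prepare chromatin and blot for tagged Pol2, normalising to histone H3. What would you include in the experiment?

Include rad18Δ, which lacks the ubiquitin ligase, and rad18Δ pol30-K164R. In undamaged fission yeast, the lysine substitution reduces DNA-bound Polε while the ligase deletion does not, so the point mutant alone overstates Rad18's role. That pattern comes from another species, and labs disagree about it, so test it in yours.

Fractionate independent cultures of all four strains at matched stages of S phase. Confirm that the double mutant loses no more Pol2 than K164R does. If so, assign to Rad18-dependent PCNA ubiquitylation just the reduction common to both single mutants.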